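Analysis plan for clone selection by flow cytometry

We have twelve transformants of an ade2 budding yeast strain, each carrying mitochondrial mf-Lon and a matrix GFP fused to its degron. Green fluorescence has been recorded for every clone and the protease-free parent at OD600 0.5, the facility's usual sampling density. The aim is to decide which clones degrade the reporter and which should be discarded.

Fluorescence in these cells reveals mf-Lon activity only after adenine becomes scarce and growth slows, even under constitutive expression. Working clones can therefore look negative in the existing log-phase files, and none will be discarded on that basis.

We will regrow the clones from colonies in synthetic medium containing 19 mg/L adenine for 16–18 hours at 30°C, without back-dilution. Once cultures redden, each clone's median signal will be compared with protease-free and degron-free controls collected simultaneously. Because the adenine requirement is known mainly from imaging, microscopy will confirm the selected clones.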